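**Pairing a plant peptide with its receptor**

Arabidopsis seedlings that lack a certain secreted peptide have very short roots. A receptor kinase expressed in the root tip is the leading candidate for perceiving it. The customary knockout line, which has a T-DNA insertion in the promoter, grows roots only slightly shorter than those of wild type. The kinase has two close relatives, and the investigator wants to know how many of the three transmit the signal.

Crossing in mutations of the relatives would be premature. A promoter insertion spares the coding sequence, and a trickle of kinase may sustain nearly normal growth. First delete the coding region and confirm by immunoblot that root tips lack the protein. Then grow this line, the insertion line, the peptide null and wild type on the same plates, comparing how often and how severely roots are shortened. If the deletion matches the peptide null, the original difference requires no additional receptor. If its roots remain longer, test the relatives in the deletion background.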